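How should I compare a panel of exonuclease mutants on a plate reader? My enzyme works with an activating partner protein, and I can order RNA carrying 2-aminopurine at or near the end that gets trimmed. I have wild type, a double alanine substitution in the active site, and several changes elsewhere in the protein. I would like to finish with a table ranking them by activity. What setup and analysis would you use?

Take your zero from RNA without enzyme, and measure the active-site mutant like any other unknown. If it retains activity, using it as background distorts the whole table. Even for SARS-CoV-2 nsp14 D90A/E92A, labs disagree about whether activity remains, and the reason is unknown, so run a pilot on your own protein.

1. Purify the subunits separately. Assay the partner alone, every nuclease variant alone, and every mixture at matched concentrations. These controls matter most when interpreting a rise. Activity appearing only on mixing supports intrinsic catalysis, while comparable activity in one component suggests contaminating RNase. The test cannot exclude wild-type carryover and only works for enzymes that need a partner.

2. Begin with about 10 µM duplex RNA, 0.01–0.1 µM nuclease, a tenfold excess of partner over nuclease, and 2 mM magnesium at 30°C. Excite at 310 nm and read at 380 nm. Wild type should plateau quickly while the blank stays flat.

3. Calibrate with equimolar intact RNA and free reporter, which is over tenfold brighter. Conversion is (F − F_RNA)/(F_free − F_RNA), where F is your sample's fluorescence.

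4. Pick the label position deliberately. A terminal reporter needs one excision. A penultimate reporter needs two, giving a lag that should grow as catalysis slows and can resemble inactivity in a short run.

5. Continue well beyond the wild-type plateau, then compare lags and subsequent linear slopes per unit enzyme. Late endpoints flatter weak mutants. Conversion is roughly 1 − exp(−3rt/T), where r is relative rate, t is elapsed time, and T is the time wild type takes to reach 95%. A hypothetical mutant with 5% activity is therefore about half finished by 5T.

6. Check the same preparations by FRET or on a gel.

7. Rank by your measurements, since changes outside the catalytic motifs can be the most disabling. Report activity as detected or not detected, with conditions and detection limit.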